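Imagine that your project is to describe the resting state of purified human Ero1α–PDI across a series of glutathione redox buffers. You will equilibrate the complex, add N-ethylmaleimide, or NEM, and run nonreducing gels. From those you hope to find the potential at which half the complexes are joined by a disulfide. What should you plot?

The linked band of Ero1–PDI gives only a floor for the amount bonded before denaturation. The purified partners are present about one to one, but after NEM only around 15% travel together. Replace Cys400, which releases partners from PDI's a′ site, with alanine, and around 90% do.

Now consider your midpoint. If bonds disappear during sample preparation, half bonded in the tube will not look like half on the gel. Rescaling the curve assumes that the same share survives in every buffer, and you do not know that.

So run three equally loaded lanes per buffer. Reduced wild type gives the partner ratio. Unreduced wild type and unreduced C400A, each given 20 mM NEM for 10 minutes at room temperature, show how much the result depends on Cys400.

Could you just fit the mutant? No, because it might hold shut a bond that normally comes and goes. Nor will the ratio serve, since it only counts proteins.

Plot the wild-type points as minimum bonded fractions, show the other two series separately, and assign no midpoint potential from these gels.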